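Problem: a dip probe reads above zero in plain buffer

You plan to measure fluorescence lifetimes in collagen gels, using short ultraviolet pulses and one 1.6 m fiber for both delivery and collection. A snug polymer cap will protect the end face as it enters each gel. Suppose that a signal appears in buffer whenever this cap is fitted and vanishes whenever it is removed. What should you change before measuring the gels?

Two signals can be separated by a time gate only if they reach the detector at different times. That condition is met in a particular germanium-core double-clad fiber with 355 nm pulses in its inner cladding, where the fiber's own emission comes back ahead of the sample's. Your extra signal depends on the cap, which touches the gel. Light from either one returns after the same 16 ns of travel, and lengthening the probe will open no gap between them. Treat this as ordinary fluorescence from a component.

1. Clean the cap and check it in fresh buffer to rule out residue.
2. If it still glows, substitute a cap made from a material with little ultraviolet-excited fluorescence, and check again.
3. If no substitute fits, average several buffer traces with the original cap, keeping the pulse energy and detector settings that you will use on the gels. Subtract this average point by point before calculating lifetimes.

Leave the fiber as it is, and measure the gels with a quieter cap or the matched subtraction.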